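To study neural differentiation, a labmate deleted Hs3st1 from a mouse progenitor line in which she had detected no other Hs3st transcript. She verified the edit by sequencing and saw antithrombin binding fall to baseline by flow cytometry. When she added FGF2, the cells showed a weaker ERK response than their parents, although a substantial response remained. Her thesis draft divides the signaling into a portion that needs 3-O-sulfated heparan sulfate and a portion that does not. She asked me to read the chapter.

The division assumes that the knockout has no 3-O-sulfate left, and neither control establishes that. Antithrombin binds particular motifs, while a failure to detect RNA does not prove that an enzyme's products are missing. A knockout can lose one structure and retain well over half of the measurable total. The evidence for this is limited, and the source of the remainder is unknown, so she should test her own line as follows.

1. Digest about four million cells of each genotype with protease, and add a carbon-13-labeled recovery standard.
2. Purify the heparan sulfate by anion exchange and desalt it.
3. Add known amounts of carbon-13-labeled oligosaccharides representing several 3-O-sulfated motifs.
4. Digest with heparin lyases I and II, and then add labeled disaccharide standards.
5. Derivatize with 2-aminoacridone and run LC-MS/MS for disaccharides and tetrasaccharides. Including tetrasaccharides is essential, since many 3-O-sulfated sites stay in these larger fragments.
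6. Multiply each native-to-standard peak area ratio by the amount of that standard. Compare the genotypes for every 3-O-sulfated species and for their sum.
7. Check recovery and look for changes in N-, 2-O- and 6-O-sulfation, which could also affect signaling. State that structures outside the panel were not measured.

She should also reintroduce active and catalytically inactive enzyme. If only the active form restores the response, its products contribute, however much 3-O-sulfate remains. The surviving response, however, cannot be called independent of the modification. Without mass spectrometry, the chapter should discuss only Hs3st1's products.

To pursue that surviving response, she can test its sensitivity to heparinase and then compare synthetic oligosaccharides differing by one 3-O-sulfate in binding and competition assays. Any preference would apply to the tested motif and might come from the added charge. Blocking with antithrombin would not settle the matter, because it would miss the same sites as her staining.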